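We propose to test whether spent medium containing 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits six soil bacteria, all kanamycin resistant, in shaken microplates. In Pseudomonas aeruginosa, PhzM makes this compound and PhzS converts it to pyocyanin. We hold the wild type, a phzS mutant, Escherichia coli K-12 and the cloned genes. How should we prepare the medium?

You want a compound from the middle of a pathway, which invites blocking the next step. But a block doesn't ensure accumulation, since an intermediate may be diverted or never made. Your phzS mutant can, for unknown reasons, leave almost no 5MPCA in overnight LB, so sensitive isolates could be scored as resistant. Laboratories differ on this, so check your own material.

I recommend K-12 constitutively expressing phzA-G, phzM and phzS frameshifted at nucleotide 998, from a low- to medium-copy plasmid. Grow it overnight in LB at 30 °C under kanamycin selection, alongside empty-vector, PCA-only (precursor) and intact-pathway controls. Filter the supernatants and confirm 5MPCA by LC-MS at m/z 239.0815. Just before the assay, add 5 mM dithiothreitol to every filtrate to increase activity, having tested it alone on each isolate.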